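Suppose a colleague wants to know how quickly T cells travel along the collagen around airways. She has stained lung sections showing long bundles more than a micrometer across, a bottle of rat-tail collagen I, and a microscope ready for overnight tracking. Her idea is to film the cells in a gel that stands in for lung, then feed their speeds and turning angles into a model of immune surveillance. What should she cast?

Those tracks will depend on the fibers, and ordinary collagen makes the finest mesh. You might try setting it at 4 °C, but expect less enlargement than crowding gives. She needs 8 kDa polyethylene glycol at 100% fractional volume occupancy. Bigger polymers at that occupancy shorten and thin the fibers, perhaps because viscosity hampers assembly. So she dissolves about 400 mg/mL in PBS, mixes it equally with neutralized collagen at 2.25 mg/mL, allows an hour at 37 °C, and rinses twice. This rests on narrow evidence, so she compares her bundles with the lung's before tracking anything.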